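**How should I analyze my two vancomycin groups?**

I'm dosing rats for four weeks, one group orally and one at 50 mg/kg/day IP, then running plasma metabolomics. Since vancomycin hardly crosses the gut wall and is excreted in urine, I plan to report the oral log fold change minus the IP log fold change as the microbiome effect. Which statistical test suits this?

**Accepted answer:** Test each route against its own vehicle, and hold off on subtracting. Repeated IP vancomycin can lower secondary bile acids and hippuric acid much as oral dosing does, so your difference could understate the microbiome effect. Urinary excretion doesn't exclude some drug reaching the intestine, possibly in bile.

Evidence is limited, so measure fecal drug and microbiota in the IP rats too. If their profile clusters with the oral one and several secondary bile acids fall repeatedly, drop the subtraction, even if taurine-conjugated primary bile acids never rise.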